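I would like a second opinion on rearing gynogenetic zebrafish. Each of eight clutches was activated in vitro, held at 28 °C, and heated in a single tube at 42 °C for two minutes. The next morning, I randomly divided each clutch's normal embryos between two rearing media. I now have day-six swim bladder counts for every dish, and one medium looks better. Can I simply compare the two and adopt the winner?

Counts like these reflect both early heat injury and later rearing. Injury distorts a comparison when groups are heated at different stages, since tolerance peaks briefly between pronuclear fusion and prophase, near 18 minutes. Your paired groups shared one shock and were randomized afterward, so the stage heated cannot favor either medium.

Go ahead with the ordinary paired analysis. Divide inflated larvae by embryos allocated to each dish, take the difference within each clutch, and calculate the mean difference with its confidence interval. Adopt the better medium if that interval supports a useful gain.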